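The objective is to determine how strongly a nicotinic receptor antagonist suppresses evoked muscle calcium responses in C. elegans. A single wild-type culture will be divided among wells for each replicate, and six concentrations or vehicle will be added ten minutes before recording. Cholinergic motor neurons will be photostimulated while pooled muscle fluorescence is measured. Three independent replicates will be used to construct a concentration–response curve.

Peak height can conceal impaired transmission in loading or priming mutants, whose muscle has probably adapted to lifelong weak release. Those strains require scoring of the decline under prolonged light. Here, normal animals receive a postsynaptic blocker only minutes before imaging, so there is no chronic release defect to conceal, and reduced receptor function should shrink the response. Peak ΔF/F₀ will therefore be the primary outcome. We will remove the blue-light offset, express each peak as a fraction of its matched vehicle control, and fit these values against log concentration to estimate half-maximal inhibition.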